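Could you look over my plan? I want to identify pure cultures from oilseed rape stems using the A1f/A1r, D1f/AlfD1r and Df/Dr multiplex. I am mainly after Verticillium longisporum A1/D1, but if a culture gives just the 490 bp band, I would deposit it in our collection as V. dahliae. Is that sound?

A 490 bp Df/Dr band can also come from Gibellulopsis nigrescens cultures. That unexplained result is known from one laboratory, so treat it as a risk in your setup. Your multiplex is workable for A1/D1, but it does not exclude Gibellulopsis. Add known G. nigrescens DNA to check your conditions. Then sequence ITS from each intended deposit, align and trim it with trusted references, and build a tree rooted on G. nigrescens NR_149327 to separate the genera. Keep the multiplex, but hold the deposits until you have that tree.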